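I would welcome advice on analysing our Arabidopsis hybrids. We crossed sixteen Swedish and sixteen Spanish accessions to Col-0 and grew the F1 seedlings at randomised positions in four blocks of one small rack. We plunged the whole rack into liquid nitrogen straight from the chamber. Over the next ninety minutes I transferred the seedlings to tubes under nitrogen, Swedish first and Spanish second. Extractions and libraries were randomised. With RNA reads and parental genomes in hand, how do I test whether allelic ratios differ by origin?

You can compare the groups directly. Taking one population after another causes trouble when the tissue is still alive, because two alleles may respond differently to the passing time and their ratio then drifts. Your seedlings all froze together when the rack went in, and they stayed frozen. Expression could not change while you filled the tubes, so you need neither a term for transfer order nor a new harvest.

1. Identify SNPs from the parental genomes, and mark which base belongs to Col-0 in each cross. Using DNA keeps variant discovery independent of expression.

2. Swap the alleles in every read that covers a SNP, remap it, and drop it if its placement changes. Give this particular care, since Col-0 is also the reference, and accessions more distant from it could otherwise appear to have weaker alleles.

3. Within each sample, use sites where both alleles appear, coverage is ten reads or more, and the absolute log2 ratio is under two. Mention in your methods that this excludes some real, very strong imbalances.

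4. Add up the reads for each allele by gene, counting a read only once even if it spans several sites.

5. Fit log2(accession count/Col-0 count) = origin + block for each gene, with precision weights so that noisy ratios have less influence. Accessions are your replicates, so include a random effect for accession if any has several libraries. Control the false discovery rate across genes when testing origin.

6. Inspect the counting. Each library's log ratios should fall about evenly around zero, biological samples should vary more than read sampling alone predicts, and any siblings should match most closely where they carry the same haplotype.

You can report the resulting genes as evidence of cis-regulatory divergence in seedlings under your chamber conditions. Showing that the differences help plants in Sweden or Spain would take further experiments.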